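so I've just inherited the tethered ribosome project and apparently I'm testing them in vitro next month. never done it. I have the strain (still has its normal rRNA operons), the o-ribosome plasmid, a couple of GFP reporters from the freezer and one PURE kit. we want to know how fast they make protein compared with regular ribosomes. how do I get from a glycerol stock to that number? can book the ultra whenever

Purify the ribosomes and compare GFP slopes in ribosome-free PURE. Check your kit now, as you need the version with ribosomes omitted or supplied separately. Your prep will also contain host ribosomes, which you must account for.

1. Sequence the plasmid and reporters. You need matched orthogonal and standard RBS versions. Look for a resistance marker such as A2058G.
2. Streak on selective plates, grow 1 L to OD600 0.5, inducing if required, and chill. Grow plasmid-free cells alongside.
3. Lyse in 20 mM Tris pH 7.5, 100 mM ammonium chloride, 10 mM magnesium acetate and 2 mM DTT. Clarify, then pellet through 1.1 M sucrose at 100,000 g overnight at 4 °C.
4. Run 10 to 40% sucrose gradients at 1 mM magnesium, where normal ribosomes split and tethered ones stay together. Collect the tethered peak, restore magnesium, pellet and freeze aliquots.
5. Check purity on an rRNA gel and quantify (one A260 unit is about 24 pmol).
6. Run 10 µL triplicates at 37 °C with 1 µM ribosomes, each with its matching reporter. Include no ribosomes, and wild type with the orthogonal reporter. Try wild type on both reporters early, since orthogonal RBS leak in PURE varies between labs and could inflate your tethered rate. With A2058G, clindamycin can suppress host background. Otherwise, substantial leak may call for cleaner ribosomes or another RBS and anti-Shine-Dalgarno pair.

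Divide the background-corrected linear slopes for relative output per ribosome. Untethered o-ribosomes are the fairest comparison for the tether itself. Amino acids per second requires a separate elongation assay.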